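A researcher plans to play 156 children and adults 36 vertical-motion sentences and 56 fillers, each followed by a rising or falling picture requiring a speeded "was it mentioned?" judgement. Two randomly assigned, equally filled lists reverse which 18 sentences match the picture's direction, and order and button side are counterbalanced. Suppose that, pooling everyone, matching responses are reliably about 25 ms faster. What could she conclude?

If this result turned out to be misleading, the first place I'd look is the sentence sets. Each person hears different sentences in matching and mismatching trials, so an easier set could easily produce a 25 ms advantage within one list. But the other list puts that same set in the mismatching condition, where it pushes the difference the opposite way. With 78 people randomly assigned to each list, set difficulty cancels in the pooled result. To survive, it would need very lopsided exclusions or a much larger set effect in one group. As a rough illustration, even a 100 ms set difference with a retained split of 80 to 70 would leave only about 7 ms. That is an unlikely source of the whole effect.

The other route is in the pooling. Children are usually slower and more variable than adults, so a 25 ms average could come from roughly 50 ms in one age group and nothing in the other, if the groups are similar in size. That is plausible enough to examine before making a developmental claim, but it doesn't undermine the overall effect. Order and button side are already counterbalanced, so neither offers a good alternative explanation.

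She could conclude that, on average in this sample, people judge a picture faster when its motion matches the direction described by the preceding sentence. Since the same sentences serve in both conditions, this is a real compatibility effect, indicating that comprehension makes direction information available and that it influences the picture judgement. It is consistent with mental simulation of motion, although it doesn't single that out from other forms of directional priming. Saying that both children and adults show it, or that they differ, would need the estimates by age group.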